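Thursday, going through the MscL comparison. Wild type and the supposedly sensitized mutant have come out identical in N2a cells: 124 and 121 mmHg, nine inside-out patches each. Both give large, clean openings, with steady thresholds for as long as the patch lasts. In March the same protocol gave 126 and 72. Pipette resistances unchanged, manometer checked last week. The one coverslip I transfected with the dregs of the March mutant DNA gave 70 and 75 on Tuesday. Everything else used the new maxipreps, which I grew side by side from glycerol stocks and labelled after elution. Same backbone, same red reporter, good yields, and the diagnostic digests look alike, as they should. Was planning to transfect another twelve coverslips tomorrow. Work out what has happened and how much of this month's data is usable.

My best bet is that both new maxipreps are wild type. The "mutant" at 121 mmHg matches wild type now and in March, while the old mutant DNA still gave 70 and 75 on Tuesday. That's only two patches, but it argues strongly against the cells or rig. A simple label swap doesn't fit, because the other tube would then give about 72. The digests and reporter wouldn't reveal a point mutation.

The possibilities, likeliest first:

1. I inoculated from the wild-type stock twice, or mixed up the unlabelled cultures or eluates so that wild type filled both tubes. The mutant glycerol stock will sequence correctly, and I just need a new prep.
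2. The mutant glycerol stock is itself wild type or mixed. I'll need to replace it from the March DNA.

Tomorrow's twelve coverslips can wait. Today I'll transform 1 µL of the March mutant DNA before it runs out, rinsing the tube with a little TE if necessary, and streak both glycerol stocks. Both maxipreps go for whole-plasmid sequencing, followed by minipreps from a few colonies per plate. If the suspect prep does carry the mutation, I'll look for mixed reads or a second mutation, then compare it blind against the recovered March plasmid.

As for this month's data:

1. The nine wild-type patches are usable once that tube is confirmed.
2. The nine "mutant" patches say nothing about the mutant. If the tube sequences as pure wild type, I can keep them as a second wild-type prep, with the relabelling documented. If it's mixed, they're out.
3. Tuesday's two patches are valid mutant data, though from only one transfection.

So I probably have eighteen wild-type patches and two mutant ones. I'll repeat the mutant with sequenced DNA across three transfections, with a few wild-type controls alongside. This time each prep starts from a single colony, and every flask, column and tube gets labelled beforehand.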